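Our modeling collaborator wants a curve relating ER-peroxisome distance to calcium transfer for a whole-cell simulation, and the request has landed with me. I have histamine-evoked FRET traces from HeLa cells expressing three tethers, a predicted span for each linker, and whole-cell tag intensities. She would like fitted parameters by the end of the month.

Most people would divide each rise by expression and fit it against predicted span. But that curve could encode delivery and location, since linkers can change both how much tether reaches peroxisomes and whether they crowd around the nucleus. Native contacts could also flatten it by supporting uptake with every construct.

I first need each tether and a non-bridging control in cells given control or ACBD5 siRNA for 72 hours. I'll verify loss of this native tether by blot, and detachment by faster movement before stimulation. Then I'll restrict comparisons to overlapping peroxisomal tether intensities and check distance from the nucleus. I'll extract baseline, peak and rise, repeat with a cytosolic sensor, and test the construct-by-depletion interaction across independent transfections.

A distance axis also requires electron microscopy showing distinct gaps, with targeting, position, contact extent and cytosolic responses comparable. Until then, she gets an estimate for each construct. This matching hasn't been validated, so my first job is a pilot to see the effect sizes and whether the constructs overlap at all.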